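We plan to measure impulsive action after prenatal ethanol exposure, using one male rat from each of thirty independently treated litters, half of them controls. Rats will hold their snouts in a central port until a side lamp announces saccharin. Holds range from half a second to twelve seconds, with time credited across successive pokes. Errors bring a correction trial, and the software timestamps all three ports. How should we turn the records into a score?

Most people would first worry about treating littermates as independent, but one rat per litter settles that.

I am more interested in the fact that your response unfolds in stages and can stop between them. Watching only the final stage of any process underestimates how often it starts. Young brain organoids can seem to lack a hormone-activating enzyme when only their medium is sampled, possibly because the product is trapped or destroyed before it gets out.

The side ports are your medium, since they receive only those impulses that the rat fails to cancel. Exposed animals could break their holds more often, turn back, and look normal there.

So use two main scores, one for incomplete premature responses and one for completed ones. The incomplete kind is about two to seven times as frequent and can reveal an impairment that side entries leave uncertain. Classify each pre-cue withdrawal by whether the rat returns quickly without a side visit or enters a side port before the lamp. With group labels hidden, set duration limits to remove flicker and long absences, checking video so that you keep real withdrawals. Drop correction trials, allow multiple events per trial, and divide by trial number. Finally, compare groups separately on holds shorter and longer than four seconds, expecting any difference mainly in the longer ones.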